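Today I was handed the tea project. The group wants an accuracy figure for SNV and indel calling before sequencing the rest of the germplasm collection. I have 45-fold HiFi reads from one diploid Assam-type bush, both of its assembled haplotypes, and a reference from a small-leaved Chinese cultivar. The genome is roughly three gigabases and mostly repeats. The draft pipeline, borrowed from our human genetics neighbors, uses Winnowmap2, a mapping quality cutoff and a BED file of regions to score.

What happens to reads from DNA that this bush has and the reference doesn't? They will land on related repeats, sometimes with mapping quality 60. The cutoff won't stop them, and the BED file controls only where I score, whatever the reads' origin. Being diploid is no comfort, since this can hurt more than polyploidy.

I also can't borrow the aligner choice. Winnowmap2 equals minimap2 in humans, but I should expect a lower F1 from it in a divergent plant. That expectation rests on little evidence, and truth made with minimap2 could tilt things, so I'll run both.

First I need truth. I'll align each haplotype to the reference with minimap2 asm5, moving to asm20 if divergence is high, and retain regions that are one-to-one in both. I'll check the variants against read k-mers, aiming for over 99% support.

Second, I'll run GATK HaplotypeCaller at ploidy two, dropping calls with quality by depth under 2, or under 5 for single-base indels.

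Third, for each aligner at several depths, I'll tabulate precision P, recall R and F1 = 2PR/(P+R). SNVs and indels get separate rows, as do allele detection and correct genotyping.

Fourth, I'll read the errors. Detected alleles with wrong genotypes mean uncertain dosage. Scattered single-copy indels that multiply with coverage suggest sequencing artifacts. Clumps of false SNVs alongside high recall suggest misplaced reads.

Fifth comes the deciding test. I'll simulate about 10-fold and 30-fold reads from the bush's assembly, so that I know where each originated. I'll keep those with over half their bases from one-to-one regions, rerun everything, and compare with the unfiltered sets. If misplacement is the cause, precision should come back and stop worsening with depth, though I may lose some recall.

Finally, if it is confirmed, I'll try an Assam-type reference, tighter masks or a pangenome with similar haplotypes. These are unproven fixes, so each needs a fresh benchmark.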